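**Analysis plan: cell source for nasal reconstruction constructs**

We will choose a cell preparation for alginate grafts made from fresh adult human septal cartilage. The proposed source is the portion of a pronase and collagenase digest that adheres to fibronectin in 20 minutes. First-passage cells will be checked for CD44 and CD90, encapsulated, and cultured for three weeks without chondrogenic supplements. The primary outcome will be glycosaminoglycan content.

We expect no detectable glycosaminoglycan gain from selection, which retains roughly half the digest. Since other groups' outcomes are mixed, we will test this using attached, unattached and unsorted constructs from every donor.

The primary contrast will be attached minus unsorted glycosaminoglycan content, paired by donor, with a 95% confidence interval. Collagens I and II will be secondary outcomes, as the direction of any difference remains disputed. CD44 and CD90 will not influence the choice, because culture alone increases them. We will use unsorted cells unless the interval lies wholly above zero.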